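Yeast geneticists combine mutations to learn whether two genes cooperate. One mutant cell-cycle protein reportedly aggravates faults in finishing mitosis when it carries a detection tag, yet relieves them without it. Nobody knows why the answer flips.

Cell biologists tag the enzyme Parkin to watch it gather on damaged mitochondria. An inactive mutant gathers poorly, but a self-pairing tag restores its accumulation, probably by bringing partners along. Both cases warn that results belong to the protein and its tag together.

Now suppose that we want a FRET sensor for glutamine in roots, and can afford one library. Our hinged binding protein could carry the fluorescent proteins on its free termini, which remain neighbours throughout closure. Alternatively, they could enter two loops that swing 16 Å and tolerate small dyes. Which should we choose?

The loops earned their reputation with a different label, and enlarging a label can obstruct motions that previously worked. Our altered protein would contain two whole extra domains. The mechanism needn't match either earlier case, but I suspect poor folding or closure, and a library wasted.

Choose the termini. Ends that barely separate can still give good sensors, probably by reorienting the fluorophores, and can give more hits than loops. The direct comparison rests on one scaffold, so let the screen decide. Cross five donors with five acceptors, including circular permutants, and keep pairs whose emission peaks change in opposite directions with glutamine, whichever one rises.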